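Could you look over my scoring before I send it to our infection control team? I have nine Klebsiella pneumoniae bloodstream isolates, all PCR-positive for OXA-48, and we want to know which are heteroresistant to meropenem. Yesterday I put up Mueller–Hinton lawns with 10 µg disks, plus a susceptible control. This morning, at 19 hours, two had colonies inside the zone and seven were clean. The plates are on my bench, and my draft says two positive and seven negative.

Change those seven to "undetermined" and put the plates back at 37 °C now. In OXA-48 producers, surviving cells can be invisible overnight and form colonies by 40 hours.

First photograph the plates and record the diameters, since only today's measurements count for susceptibility categories. At 40 hours in total, compare each zone with its photograph. Discrete colonies of the same species at either reading make an isolate positive. Only a zone that is still clear is screen-negative.

Reincubate the control too. If its zone stays clear, drug decay alone is an unlikely explanation for late growth. If it does not, repeat the run. On any repeat, add a disk with 10 µg meropenem plus 5 µg avibactam for the same 40 hours. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme.

Report when colonies appeared, and list the PCR results separately. Evidence for this timing is limited, and a clear zone neither excludes heteroresistance nor predicts successful treatment. Confirm positives promptly by population analysis profiling and by comparing colony and parent minimum inhibitory concentrations.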